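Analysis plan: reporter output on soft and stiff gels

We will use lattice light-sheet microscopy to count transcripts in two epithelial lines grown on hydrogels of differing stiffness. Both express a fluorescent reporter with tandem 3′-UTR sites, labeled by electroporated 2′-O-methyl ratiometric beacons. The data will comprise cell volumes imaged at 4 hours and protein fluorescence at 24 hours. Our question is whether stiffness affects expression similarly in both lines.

Customary practice is to load generously and validate against FISH, but both counts would include any probe-induced RNA. Doses of about 1.6 µM upward can elevate mRNA and protein in some lines, mimicking a biological difference. Because that threshold is provisional, we will titrate each line over 0.05-5 µM and locate the plateau in the fraction of FISH spots detected at 5 hours. Independently, quantitative RT-PCR and protein flow cytometry at 4 and 24 hours will compare loaded and mock-electroporated cells. We will use the lowest plateau dose with unaltered expression, anticipating 0.4-0.8 µM.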